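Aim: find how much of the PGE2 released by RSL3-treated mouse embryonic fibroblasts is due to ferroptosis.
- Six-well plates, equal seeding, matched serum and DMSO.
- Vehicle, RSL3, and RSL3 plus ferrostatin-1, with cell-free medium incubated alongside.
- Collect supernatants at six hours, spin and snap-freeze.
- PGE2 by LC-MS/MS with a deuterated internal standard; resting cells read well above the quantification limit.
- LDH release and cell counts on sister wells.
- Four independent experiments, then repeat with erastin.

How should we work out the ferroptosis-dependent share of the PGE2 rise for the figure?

The obvious calculation is RSL3 minus RSL3 plus ferrostatin-1, divided by RSL3 minus vehicle. That logic comes from death assays, where it works because healthy cells have almost no death for ferrostatin to prevent, so everything it removes was induced. Here, resting cells already release plenty of PGE2. Cyclooxygenase needs peroxide for activation, and a lipid radical trap could plausibly alter that resting output without any ferroptosis being involved.

Would that matter much? Suppose vehicle reads 100, RSL3 reads 200 and the combination reads 110. I would call 90 percent of the rise ferroptotic. But if ferrostatin alone brought resting cells to 60, RSL3 would still be adding 50 in its presence, and the share would be 50 percent. The three planned cell conditions cannot distinguish these cases, and repeating with erastin carries the same gap forward.

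Other risks look better covered. PGE2 from serum is captured by the cell-free medium, solvent is matched, and the deuterated standard corrects for recovery and ion suppression. The baseline is comfortably quantifiable, so subtracting it is meaningful. Sister-well LDH will show whether death has begun by six hours and whether the rescue worked. With equal seeding and a short exposure, I would keep the amounts per well, since dividing by surviving cells would inflate the RSL3 value.

So I would add one condition, ferrostatin-1 alone with matched DMSO, to every experiment, including the erastin series. Calculate the unprotected rise as RSL3 minus vehicle, and the protected rise as the combination minus ferrostatin alone. The share is one minus the protected rise divided by the unprotected rise. If ferrostatin leaves resting output unchanged, this reduces to the simple calculation; if it shifts it, the formula corrects for that shift on an additive scale.

Plot all four conditions, compute the share within each of the four experiments, and report its mean and interval as the ferrostatin-sensitive fraction of the rise, since the drug blocks lipid peroxidation and the resulting death together.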